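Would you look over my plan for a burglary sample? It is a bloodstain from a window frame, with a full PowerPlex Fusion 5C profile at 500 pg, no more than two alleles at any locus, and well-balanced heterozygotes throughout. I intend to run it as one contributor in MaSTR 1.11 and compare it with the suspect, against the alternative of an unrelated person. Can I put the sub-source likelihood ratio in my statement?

A full, balanced profile with at most two alleles per locus points to a single source, and your one-contributor model has just one position to fill. The sub-source figure is fine here.

The choice between MaSTR's two likelihood ratios matters for three- and four-person mixtures modelled with a surplus contributor. There the Simple ("sub-source") ratio, which takes no account of position, gives non-contributors values from approximately ten thousand to tens of billions, while the Overall ratio stays around 1 or less. For such mixtures you would report Overall and disclose any conclusion that varied between plausible counts.

Overall works by holding a person in each position across the whole profile and averaging the results. With one position, there is only one term to average, and ignoring position changes nothing. Your profile also gives no reason to try a second contributor.

Review the controls and run diagnostics as you normally would, confirm that the reference agrees at each locus, and use your usual allele frequencies and population correction. Then report the sub-source ratio from the one-contributor run.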